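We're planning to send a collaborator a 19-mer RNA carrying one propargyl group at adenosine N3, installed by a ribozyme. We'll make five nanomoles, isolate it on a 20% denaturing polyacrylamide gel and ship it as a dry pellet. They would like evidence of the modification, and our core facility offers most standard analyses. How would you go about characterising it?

I'd begin by asking whether the molecule you isolate will be the one you made. Unusual structures can respond to routine processing in ways that ordinary ones don't, yielding species that were absent at the start. Plant biologists see this when PCR of unspliced bZIP60 template produces a little apparently spliced product, probably owing to a double hairpin. They expose it by processing a template of known composition.

Your mechanism is different, but you too need a reference, because the alkylated base changes during gel purification. Testing only the pellet for simple propargyl addition would suggest that the synthesis had failed, or that the RNA had somehow gained two methyl groups.

Take intact masses of unmodified RNA, a fresh crude aliquot and the final material. Expect +38.02 Da when crude and +28.03 Da when purified. The likely route is ring opening to a +56 Da formamide, followed by deformylation to an aminoimidazole. Next, run a copper-catalysed click with biotin azide and look for a gel shift, as this product keeps its reactive alkyne. If you add a nucleoside digest, extract m/z 296.13 by positive-mode LC-MS, because the 260 nm trace may show only a smaller adenosine peak. Describe the shipment as the clickable +28 Da derivative.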